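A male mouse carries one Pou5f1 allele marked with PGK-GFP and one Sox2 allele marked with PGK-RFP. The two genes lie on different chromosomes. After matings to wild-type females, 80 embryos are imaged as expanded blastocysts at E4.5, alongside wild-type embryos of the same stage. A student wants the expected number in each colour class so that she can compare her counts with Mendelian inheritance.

An embryo scores positive only if it has inherited a reporter and made enough protein to be seen. Its probability of scoring positive is therefore p = t × d, where t is transmission and d is detection among carriers.

For unlinked green and red reporters, the probabilities multiply. Green alone has frequency pG(1 − pR), red alone pR(1 − pG), both pG × pR, and neither (1 − pG)(1 − pR).

The two values of d can differ because a PGK knock-in may remain faint until its host gene is strongly transcribed. That happens around the 8-cell stage at Pou5f1 and in the blastocyst at Sox2. Morulae, lying between these onsets, would be roughly half green and half dark even with normal inheritance.

These embryos were imaged at E4.5, after both onsets, so d can be taken as near one for each colour. With t = 0.5, every class reduces to one quarter. The ordinary Mendelian expectation holds, and the student should compare her counts with 20 per class using a chi-squared test with three degrees of freedom.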